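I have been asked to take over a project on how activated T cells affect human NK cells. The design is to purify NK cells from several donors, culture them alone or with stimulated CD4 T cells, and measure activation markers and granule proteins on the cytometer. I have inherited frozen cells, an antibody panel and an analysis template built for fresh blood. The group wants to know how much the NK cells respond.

My first question is how I will recognise an NK cell at harvest. The template demands that it lack CD3 and CD4, but activated T cells can pass CD3 to NK cells, which may turn CD4-dim as well. I could lose anywhere from one in twenty to two in five through CD3 alone. Those are probably the cells that made contact, so I would be likely to underestimate the response.

I therefore need to mark them while they are still on their own. I will check purity, since stray T cells would take the label, then give them 5 µM CFSE for 10–15 minutes at room temperature, quench and wash well. Any FITC antibody has to move. If the dye harms viability or spills over badly, I will use less.

One labelled batch will supply both the NK-only and mixed wells. I also need unlabelled NK cells to test the dye's effects, and unlabelled T cells alone, which should give almost nothing in my final gate.

At harvest I will break up pairs with EDTA and pipetting, then stain for viability, CD56, CD3, CD4 and the readouts. Every denominator will be live, single, CFSE-positive cells, with the cutoff between the labelled and unlabelled peaks. I will confirm CD56 and, in longer cultures, that the peaks remain distinct.

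CD3-positive and CD4-dim cells stay in, though I should look at them. Single-cell scatter with weak CD4 would reassure me. Broad pulses with T cell levels of staining would point to conjugates.

The activation bias is an inference, and the overnight loss is uncertain, so I will measure both. For each donor I will record the fraction f that the old template excludes and calculate its error as f × [P(retained) − P(excluded)], with P the percentage positive. A moderate drop in perforin or granzyme B can occur in co-culture and need not mean my gate is wrong.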